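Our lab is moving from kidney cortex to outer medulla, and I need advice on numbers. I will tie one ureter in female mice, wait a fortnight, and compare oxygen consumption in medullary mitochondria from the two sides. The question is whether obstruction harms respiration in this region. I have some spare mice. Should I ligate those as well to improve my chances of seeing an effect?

Give them sham operations on the same schedule, ordering more if needed for a full group. A fortnight of obstruction can substantially impair cortical mitochondria in the untouched kidney. Whether that extends to female medulla needs checking, but if it does, both sides could decline and still match, however many mice you ligate. Assay all three kinds of kidney together with equal protein. Judge harm from obstructed minus sham, and test the untouched side against sham too, giving confidence intervals. Keep the within-mouse comparison for describing asymmetry.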